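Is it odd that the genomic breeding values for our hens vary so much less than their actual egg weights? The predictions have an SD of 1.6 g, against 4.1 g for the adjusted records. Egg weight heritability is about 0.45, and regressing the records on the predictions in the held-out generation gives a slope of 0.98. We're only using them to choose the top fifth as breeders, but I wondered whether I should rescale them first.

No, that is just what you should see, and there is no need to rescale. The records include environmental variation as well as genetic differences, and the predictions are deliberately shrunk towards the mean to reflect what is still unknown about each hen.

Your numbers fit together well. A heritability of 0.45 and a phenotypic SD of 4.1 g give a true genetic SD of about 2.75 g. Well-calibrated predictions have an SD equal to that figure times their accuracy, so 1.6 g implies an accuracy of about 0.58, which is respectable. The slope of 0.98 is the direct test of scale, and it says that a hen predicted to be 1 g better really does lay eggs about 1 g heavier on average. Stretching the predictions would select exactly the same birds while overstating their merit.

Go ahead and rank on the values as they are. The top fifth should average about 1.4 SD, or 2.2 g, above the candidates' mean breeding value. They pass on half of that, so expect about 1.1 g in the next generation from hen selection, plus whatever you gain through the males. Limit how many you keep from any one family, since genomic rankings tend to put relatives together at the top.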